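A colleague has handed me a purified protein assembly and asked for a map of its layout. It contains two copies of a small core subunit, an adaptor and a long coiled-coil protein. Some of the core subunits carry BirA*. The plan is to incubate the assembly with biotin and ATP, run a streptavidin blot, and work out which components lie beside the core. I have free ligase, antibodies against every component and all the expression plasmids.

The standard approach would be to expect the fusion to be darkest, its untagged twin next, and the outer components last. The flaw is that proteins differ in how readily they accept biotin, even in a clean tube. My working estimate has to be signal ≈ amount near the ligase × proximity factor × ability to accept biotin. If the core is a poor acceptor, both copies could be pale while the coiled-coil protein is dark.

I will start by searching our records for good labeling of each component by any nearby ligase. Without that history, a dominant fusion band is only my provisional guess. I have no evidence yet of a reversal in this assembly.

Next I will incubate untagged assembly with a matching concentration of free ligase to establish background, including any biotinylated contaminants from purification.

To identify bands, I will cut a single broad blot into strips, probe them individually with streptavidin or an antibody, and fit them back together. A component seen only by its antibody is there but has acquired no detectable label.

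Should the fusion be faint, I will confirm that it is incorporated into the assembly and look for other components labeled above background. Those two findings would mean that it works. If everything is blank, I will check the fusion's integrity, its enzyme activity, and the biotin and ATP.

Most of my time should go into moving the ligase. Any expected neighbor that is faint, missing or running under the fusion gets its own turn as bait.

Then I will read each pair both ways, counting strong, specific labeling in either direction as support for proximity. If a tagged adaptor marks its neighbors well but hardly marks itself or any untagged adaptor, I will call it a probable poor substrate. If it marks itself readily, I will consider tag placement and how much adaptor the original preparation contained. A pair that is negative both ways stays unresolved.

My colleague will get a map of likely neighbors, because these intensities cannot supply distances, affinities or proof of contact.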